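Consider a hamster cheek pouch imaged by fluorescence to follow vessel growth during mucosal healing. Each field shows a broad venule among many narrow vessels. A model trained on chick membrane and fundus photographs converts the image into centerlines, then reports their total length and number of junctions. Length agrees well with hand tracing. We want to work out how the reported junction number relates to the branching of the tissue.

Start with B true junctions and true length L. Suppose the model reads the unfamiliar broad venule as two tracks over a distance s, joined by k rungs of length w. Each rung creates two junctions. With D duplicate markers, A artifact junctions and M misses, approximately:

Automated junctions = B + 2k + D + A − M

Automated length = L + s + kw

In a field rich in vessels, s + kw can be small beside L while 2k far exceeds B. Length agreement therefore cannot validate junctions.

Because k arises inside wide vessels, look there first. Fix which vessels count, and have one rater mark junctions on raw regions containing the widest vessels, plus a fine-vessel region. Then magnify the overlay, expecting one centerline per vessel and one marker per fork. Tally each error term and compare automated/manual across healing stages. If false junctions are common or vary by stage, count manually, retrain, or use validated length.

This mechanism rests on limited observations in skinfold chambers, so your tally must establish whether it occurs in cheek pouches.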